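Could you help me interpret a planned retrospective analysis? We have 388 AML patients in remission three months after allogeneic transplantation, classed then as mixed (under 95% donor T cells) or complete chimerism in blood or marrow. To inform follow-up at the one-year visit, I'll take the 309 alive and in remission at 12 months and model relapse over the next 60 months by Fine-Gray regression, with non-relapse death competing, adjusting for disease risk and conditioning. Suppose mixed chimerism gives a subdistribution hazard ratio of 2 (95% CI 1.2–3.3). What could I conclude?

Let's draw the timeline: we classify patients at three months, start the clock at twelve, and count relapses until month 72. Fine-Gray regression suits a cohort in which everyone is event-free at time zero and the predictor is already known. Our 309 patients meet both conditions, so we have not introduced immortal time.

We might worry about the 79 who drop out before the landmark. If mixed chimerism brings early relapse, its survivors are a selected group, and our ratio could differ considerably from that in all 388. But we want to advise people who reach the one-year visit in remission, and those are exactly the people we kept. Selection would mislead us only if we applied the estimate from month three or read it causally.

We should also ask whether one ratio can describe five years. Relapses thin out with time, so the estimate will mostly reflect the earlier part of that window. This could change when the excess risk occurs, but is unlikely to erase it, and the cumulative incidence curves will show the timing.

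We can therefore conclude that, among patients alive and in remission at one year, mixed chimerism at three months still predicts more relapse, after adjustment for disease risk and conditioning. The subdistribution hazard is about doubled, with a plausible range of 1.2 to 3.3. As a rough illustration, 15% relapse in the complete group would correspond to 28% in the mixed group. That supports considering closer surveillance, although it does not show that correcting chimerism would prevent relapse.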